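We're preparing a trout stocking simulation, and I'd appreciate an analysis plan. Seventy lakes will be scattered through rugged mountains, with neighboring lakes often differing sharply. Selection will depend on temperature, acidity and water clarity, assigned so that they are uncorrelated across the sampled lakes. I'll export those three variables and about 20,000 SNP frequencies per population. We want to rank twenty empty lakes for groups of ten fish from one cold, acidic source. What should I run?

Run a single latent factor mixed model with all three variables, and use its coefficients to calculate geometric genomic offset.

Rugged terrain can be a reason to do otherwise. When a complex simulated landscape's drivers are fitted along with correlated stand-ins, the offset becomes less useful for predicting establishment, and one fit per variable works better. Your export, however, contains only the three variables that impose selection, and they are mutually uncorrelated. With that kind of input, joint and separate fits perform about equally well.

First, arrange the allele frequencies as a matrix Y with seventy rows. Drop SNPs whose minor allele frequency is 1% or less, and call the number remaining L. There is no need to search for adaptive outliers beforehand, as doing so doesn't consistently improve prediction.

Second, make a matrix X of temperature, acidity and clarity, with the lakes in the same order. Standardize its columns and record the means and standard deviations.

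Third, examine the scree plot from a genetic principal component analysis and choose K, the number of factors needed to represent population structure.

Fourth, call `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B` from the LEA package in R. You will get three environmental effects for every SNP.

Fifth, transform the empty lakes' conditions with the recorded means and standard deviations. Subtract the source's standardized conditions from each, giving a three-element vector d per lake.

Finally, work out dᵀBᵀBd/L for all twenty lakes. A low value means that the model expects little genetic change to be needed at the destination, which predicts better establishment.

Stay with about ten fish per release if you want to see differences among lakes, because simulated groups of a hundred almost always establish whatever their offset. Use the joint model, and give stocking priority to the lakes with the lowest values.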